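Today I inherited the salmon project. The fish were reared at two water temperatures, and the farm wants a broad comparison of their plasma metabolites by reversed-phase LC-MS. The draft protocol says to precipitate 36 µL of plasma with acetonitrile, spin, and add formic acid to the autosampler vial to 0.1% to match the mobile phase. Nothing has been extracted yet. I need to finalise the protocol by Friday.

The draft's acid is too little and too late to help recovery. If hydrophobic metabolites leave with the precipitated proteins, as is suspected, nothing I put in the vial can retrieve them. I need 1% (v/v) formic acid in the plasma itself, since lower concentrations miss the benefit.

With a 10% aqueous stock, that is 36/(10 − 1) = 4 µL. I'll vortex it in for 30 seconds, give every tube the same short wait on ice, and mix in 160 µL of cold acetonitrile. Then I'll chill for 30 minutes and collect the supernatant after 15 minutes at 16,000 × g and 4 °C. Blanks and pools get acid too. Premixing acid with the solvent would work, but a little less consistently.

I'm hoping for more signal in both polarities and better precision mainly in positive mode. I can't assume fish plasma will cooperate, so tomorrow I'll extract one pool five times each way. Intensity, per-feature variation and survival of our priority analytes will decide it, even if the feature count dips.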